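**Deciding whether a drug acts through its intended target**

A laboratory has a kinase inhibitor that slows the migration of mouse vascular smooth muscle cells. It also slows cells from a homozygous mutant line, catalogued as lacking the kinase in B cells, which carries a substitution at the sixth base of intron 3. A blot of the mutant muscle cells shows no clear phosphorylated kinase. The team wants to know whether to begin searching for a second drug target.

A drug's effect in mutant cells points to another target only if the intended target is absent from those cells. Here that premise is untested. The substitution preserves every coding exon and lies beyond the two nearly invariant donor positions. Normal splicing or in-frame skipping may therefore supply kinase in muscle cells even though none was seen in B cells. The missing phosphorylation signal does not settle the matter, because protein can be present without detectable phosphorylation. Assume that some kinase remains until the following work shows otherwise.

1. Obtain smooth muscle cells carrying a validated deletion. This control matters most, since it defines both an empty lane and the drug response without the kinase.
2. Choose a total-protein antibody whose epitope would survive the likely exon skip. Each lost codon removes about 0.11 kDa, so a shortened product may run with the normal one.
3. Lyse untreated and activated wild-type, splice-mutant and deletion cells in denaturing buffer, and run them together.
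4. Probe total and phosphorylated kinase on parallel membranes. Reprobing after peroxide quenching can understate abundance because the first antibody stays attached.
5. Compare the total bands. One found in wild type and mutant but not in the deletion indicates residual kinase, whereas one found in all three suggests cross-reactivity.
6. Calculate the residual fraction as (mutant signal ÷ its loading signal) ÷ (wild-type signal ÷ its loading signal).
7. If protein persists, repeat the migration assay in the deletion cells, with and without inhibitor.

If the drug still slows deletion cells, a search for another target is justified. If it does not, the mutant's response may reflect inhibition of leftover kinase, although a band alone cannot prove that the protein works. Some splice alleles are true nulls, and if the mutant muscle cells prove as blank as the deletion, the original argument for a second target stands.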